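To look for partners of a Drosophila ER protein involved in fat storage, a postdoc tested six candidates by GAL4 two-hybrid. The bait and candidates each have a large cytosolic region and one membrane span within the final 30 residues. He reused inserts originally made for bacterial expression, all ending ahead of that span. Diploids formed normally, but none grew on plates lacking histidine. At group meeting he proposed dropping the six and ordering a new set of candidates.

Keep the six candidates and replace the inserts. Boundaries chosen for solubility in bacteria removed the tail anchors, and with them any binding surface or alignment those regions provide. New candidates trimmed the same way could be missed for the same reason.

The primary constructs should encode each entire fly protein, ending at its own stop codon, with the GAL4 moiety in front. Membrane-anchored fusions of this type can switch on the reporters selectively, though their route is unknown. Test them in both bait and prey roles, alongside pairs lacking one anchor or both, on histidine and adenine dropout plates. Blot for expression, and add empty vectors and an unrelated tail-anchored ER protein to catch autoactivation and indiscriminate helix binding.

Selective growth that disappears when an expressed partner lacks its anchor shows that the signal needs that region. Because the evidence for this approach is mainly from plants, he should verify hits in fly cells by co-localization and reciprocal co-immunoprecipitation with N-terminal tags. Candidates that stay negative deserve a split-ubiquitin test.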